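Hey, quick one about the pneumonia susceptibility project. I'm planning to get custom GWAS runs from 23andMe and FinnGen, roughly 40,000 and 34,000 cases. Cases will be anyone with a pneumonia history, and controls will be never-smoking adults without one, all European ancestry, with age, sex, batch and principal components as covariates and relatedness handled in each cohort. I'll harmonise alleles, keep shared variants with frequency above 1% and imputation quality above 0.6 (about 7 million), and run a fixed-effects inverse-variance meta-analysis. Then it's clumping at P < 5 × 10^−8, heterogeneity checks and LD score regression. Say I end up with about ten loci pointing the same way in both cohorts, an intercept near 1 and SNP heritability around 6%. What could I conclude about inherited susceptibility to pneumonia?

You could conclude that there are reproducible genetic differences between your cases and controls, but you couldn't yet attribute the ten loci or the 6% to pneumonia susceptibility. Your controls are all never-smokers and your cases aren't, so you're partly running a GWAS of smoking.

Is that enough to matter? Plausibly about half your cases will have smoked, against none of your controls. An allele that makes people more likely to start smoking will be enriched in cases even if it has no effect on pneumonia, showing up at roughly half its log odds ratio for smoking. With 74,000 cases, that could push the strongest smoking loci towards or over the threshold. Summed across the genome, it would contribute something like a quarter of smoking's own SNP heritability. That is roughly a couple of percentage points, depending on the scale, and a substantial share of your 6%. Smoking does also cause pneumonia, but your selection adds an association on top of that real pathway.

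Your checks won't expose this. Both cohorts share the selection rule, so they'll agree in direction and show little heterogeneity. The LD score intercept picks up things like population stratification, whereas smoking is a real polygenic trait whose signal goes into the slope and gets counted as heritability.

I'd change the request before the runs are done, so that cases and controls have the same smoking eligibility. Use all adults without pneumonia as controls for the main analysis, then compare never-smoking cases with never-smoking controls where smoking data allow. Simply adding a smoking covariate to the current design is a poor fix, because there are no smoking controls to compare against. Some of your loci may well be real pneumonia loci, and those that keep their effect sizes among never-smokers would be the best candidates for susceptibility independent of smoking.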